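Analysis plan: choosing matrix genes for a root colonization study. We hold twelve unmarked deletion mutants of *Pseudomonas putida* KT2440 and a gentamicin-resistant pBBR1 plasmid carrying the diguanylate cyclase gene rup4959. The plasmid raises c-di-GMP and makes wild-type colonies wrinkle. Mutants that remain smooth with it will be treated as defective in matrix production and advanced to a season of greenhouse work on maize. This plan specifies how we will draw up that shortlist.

**Delivery.** All strains will receive the plasmid by triparental mating. Electroporation has reportedly rearranged pBBR1 plasmids carrying rup4959, whereas conjugation did not. A damaged copy can confer resistance and pass colony PCR without supplying cyclase activity, which would send an irrelevant mutant to the greenhouse.

1. We will grow each recipient overnight at 30°C, and the *E. coli* donor and pRK600 helper at 37°C, with appropriate antibiotics. Wild-type and empty-vector matings will run alongside.
2. We will combine 0.75 mL of each partner, pellet, rinse, and resuspend in 50 µL LB.
3. Mixtures will incubate overnight at 30°C on 0.45 µm filters on nonselective LB agar.
4. Cells will be recovered in 10 mL M9 buffer, serially diluted, and plated on LB with nitrofurantoin (100 µg/mL) and gentamicin (50 µg/mL). Each parent alone must fail to grow. Chloramphenicol is unsuitable because pRK600 confers resistance.

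**Scoring.** At least 50 exconjugants per strain will be streaked on selective LB and examined by stereomicroscope after 48 hours at 30°C. We will record morphology proportions before choosing clones and retain every type, since a few picks could conceal a mixed population.

**Criteria for advancement.** A smooth mutant must meet three conditions.

1. Its recovered plasmid matches the original by restriction digestion or whole-plasmid sequencing.
2. Smoothness persists after plasmid replacement. We will grow it without selection, identify sensitive colonies, confirm loss by extraction, mate again, and score another 50 exconjugants. Uniform wrinkling will implicate the earlier plasmid and remove the candidate.
3. Complementing the deletion restores wrinkling.

**Uncertainty.** The concern about delivery rests on one laboratory's qualitative observation, with no known frequency or mechanism. We therefore cannot correct for it numerically and will rely on checking each candidate directly.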